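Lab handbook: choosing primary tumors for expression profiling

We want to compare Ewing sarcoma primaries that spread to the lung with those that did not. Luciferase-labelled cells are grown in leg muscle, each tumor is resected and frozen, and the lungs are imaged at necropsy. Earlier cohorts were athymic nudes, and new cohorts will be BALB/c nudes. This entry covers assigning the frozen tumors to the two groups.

1. Fix every lung and assign groups from evenly spaced H&E sections. BALB/c nudes may develop metastases as often as athymic nudes, but too small to detect by luminescence, so imaging would mislabel their primaries.
2. Calculate cohort size from histological incidence, provisionally 50–60%. Expect almost no luminescent lungs, however many mice you add.
3. Before sequencing, compare images with sections in about ten untreated mice, cutting deeper into negative lungs. Evidence is thin and laboratories' results are mixed, so this pattern may not apply here.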